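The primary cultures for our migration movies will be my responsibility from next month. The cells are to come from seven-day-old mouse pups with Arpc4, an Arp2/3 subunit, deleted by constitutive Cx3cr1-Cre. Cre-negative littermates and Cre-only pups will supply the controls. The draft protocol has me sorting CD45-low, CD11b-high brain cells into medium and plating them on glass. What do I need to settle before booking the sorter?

I must see the whole CD11b distribution before choosing what to collect. Adults of this genotype have CD45-low microglia in two populations, one CD11b-high and one markedly CD11b-low. That split isn't established at one week, but if my pups share it, the draft protocol would send one population to waste.

I'll stain mutants and controls together, take live CD45-positive singlets, and remove anything positive for CD3, CD19, Ly6C or Ly6G. I won't insist on P2RY12 or TMEM119, since these microglial markers drop in the adult mutants. For background, I'll first try omitting just the CD11b antibody. If mutants have an extra dim population, I'll plate it separately. If they don't, and the draft gate holds their cells, that gate stays.

My benchmate asks, "How much can you trust those gates in pups, and what if the cells land somewhere else?"

The high and low gates are workable for culturing from week-old mutants, though they don't prove that every collected cell is a microglial cell. If CD45 is higher than expected, I'll widen the gate and check identity before plating. I'll book the sort with two collection tubes per mutant.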